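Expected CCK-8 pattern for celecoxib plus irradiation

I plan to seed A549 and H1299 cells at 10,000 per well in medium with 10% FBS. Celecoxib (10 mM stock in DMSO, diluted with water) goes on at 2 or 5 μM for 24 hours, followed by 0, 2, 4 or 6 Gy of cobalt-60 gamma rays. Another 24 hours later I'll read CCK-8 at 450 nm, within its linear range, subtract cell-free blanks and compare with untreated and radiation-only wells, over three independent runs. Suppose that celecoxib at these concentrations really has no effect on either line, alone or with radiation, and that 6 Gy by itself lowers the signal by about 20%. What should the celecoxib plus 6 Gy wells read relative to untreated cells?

I'll follow a cell through the experiment. It attaches, starts dividing in 10% serum, and then receives celecoxib along with a little DMSO and water. If the drug does nothing, could the solvent still hurt it and mimic radiosensitisation? Going from 10 mM to 2 or 5 μM is a 5,000-fold or 2,000-fold dilution, leaving 0.02% or 0.05% DMSO. Lines like these generally need roughly 0.5% to 1% or more before growth suffers noticeably over two days. I have at least a tenfold margin, so I don't expect a measurable solvent effect.

The water briefly makes the cell swell. With an ordinary addition of a few percent of the well volume, it corrects that within minutes and has a day to settle before irradiation. It would take a much larger addition to leave a lasting mark.

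Next comes the trip to the cobalt source, during which the medium cools and loses some carbon dioxide. The radiation-only cells make the same trip, so any effect is already included in their 20% drop. After 6 Gy, the cell pauses its cycle and attempts repair. A day later it is probably still alive and reducing the CCK-8 reagent, even if it will never form a colony. That explains why the drop is modest, and it applies equally with or without an inactive drug.

So I expect the celecoxib plus 6 Gy wells to read about 80% of untreated after blank subtraction, at both 2 and 5 μM and in both lines. That is about 100% of the 6 Gy-only wells, while celecoxib alone should read about 100% of untreated.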